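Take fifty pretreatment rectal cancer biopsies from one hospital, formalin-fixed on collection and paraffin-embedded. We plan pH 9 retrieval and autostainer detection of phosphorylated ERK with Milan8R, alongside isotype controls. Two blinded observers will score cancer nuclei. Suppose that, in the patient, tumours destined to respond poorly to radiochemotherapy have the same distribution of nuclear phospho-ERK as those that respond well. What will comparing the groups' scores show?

The quantity starts as phosphorylated ERK in cancer nuclei, distributed identically in the two groups. For the scores to separate systematically, some later step must gain or lose signal differently according to future response.

The first opportunity comes between the forceps and fixation. Phosphatases can strip the phosphates within minutes, ERK can leave the nucleus, and injury can briefly activate the pathway. Formalin also takes time to stop these reactions. This is a serious problem in large resections, with their ischaemia and slowly fixed centres, but these are small biopsies fixed on collection. Some signal will be lost, and most of the tumour is left unsampled, yet both happen before treatment under one hospital's routine. A false difference would need poor responders to have substantially different handling or phosphate loss, and nothing given suggests that.

Next, the surviving epitope is crosslinked, embedded, sectioned and unmasked at pH 9. Some stays masked, and some may deteriorate in storage, particularly in cut sections. The antibody and detection reagents then convert the accessible fraction into a deposit, which observers convert into a score. Isotype controls check nonspecific staining, although they cannot reveal lost epitope. Cytoplasmic and stromal signal is largely left out by scoring only cancer nuclei. These steps can compress or scatter the scores, but they would separate the groups only if block age or staining run tracked response. Common retrieval and automated staining make a sizeable bias of that kind unlikely.

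The comparison should therefore show overlapping score distributions, with no systematic difference between poor and good responders. The scores may understate phosphorylation in the patient, but similarly in both groups. Any gap would most likely be sampling variation, and nuclear phospho-ERK would not predict response.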